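How far can a label's reputation travel? The antibody ACSA-2 is used to pull astrocytes out of dissociated brain. Applied to juvenile mouse forebrain, it brings along many cells from the lineage that makes myelin, probably because some display the same surface protein. The preparation is less pure than its name implies.

A fluorescent fatty acid fed to nematodes lights up gut granules most strongly in ordinary late larvae. In daf-2 larvae that have just become dormant, the bright objects are mainly fat droplets, perhaps owing to enlarged stores. In each case, a different specimen offers the label something else to mark.

Consider a worked case.

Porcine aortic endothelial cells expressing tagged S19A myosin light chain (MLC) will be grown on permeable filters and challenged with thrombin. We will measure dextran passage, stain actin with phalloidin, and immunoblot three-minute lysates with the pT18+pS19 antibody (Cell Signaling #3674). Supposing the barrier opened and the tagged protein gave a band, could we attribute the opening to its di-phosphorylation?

The attribution depends on one probe, applied to a specimen unlike those that established its meaning. Whatever else the probe recognises there will have its properties assigned to the nominal target. MLC bearing only pT18 stands where the myelin-forming cells and droplets stood, although the chemistry differs. Di-phosphorylation would receive credit for barrier disruption, which either single mutant can support.

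On immunoblots, #3674 recognises singly phosphorylated S19A as well as di-phosphorylated wild type, leaving T18A and T18A/S19A blank. Its apparent strictness in native lysates and immunofluorescence does not transfer. Run all four identically tagged constructs on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Probe parallel blots with this antibody and for total MLC, checking that the S19A signal occupies the mono-phosphorylated position. To test whether barrier opening needs phosphorylation at these sites at all, use the double mutant.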